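A method that is proved on one variety of a thing tends to record other varieties as missing. Chemists meet this when they follow calcium into red blood cells by magnetic resonance. Two sharp peaks seem to tell the whole story, but a third calcium-carrying form, probably stuck to protein, is too broad to see at room temperature.

Microbiologists meet it when they weed contaminants out of groundwater DNA surveys using published lists. Those lists mostly name bacteria, so stray archaea, a separate branch of life, are accepted as natives. The mechanisms are unrelated, but each tally omits whatever falls outside its template.

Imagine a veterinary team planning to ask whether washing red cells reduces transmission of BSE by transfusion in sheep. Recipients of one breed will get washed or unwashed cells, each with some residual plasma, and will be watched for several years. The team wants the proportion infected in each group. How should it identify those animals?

This is another total that may span several varieties. The familiar template is protease-resistant prion protein in brain and spleen, the equivalent of the two sharp peaks or the bacterial list. In mice given blood carrying vCJD, the human counterpart of BSE, two forms fall outside it, especially after plasma. Some animals, even healthy-looking old ones, have deposits only in the spinal cord. Others have transmissible illness with no detectable abnormal protein. If sheep do likewise, washing could seem to prevent infections that it merely disguises.

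That is only a suspicion, so the team should test it. Alongside the usual blots, it should record weakness, stain brain and three levels of cord with prion antibodies in every sheep, and score tissue damage blind against equally old recipients of uninfected blood. Protection should then be calculated from blots alone, again with stained cases added, and again with unexplained signs or lesions added. If atypical disease is breaking through, the benefit should shrink as the definition widens.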